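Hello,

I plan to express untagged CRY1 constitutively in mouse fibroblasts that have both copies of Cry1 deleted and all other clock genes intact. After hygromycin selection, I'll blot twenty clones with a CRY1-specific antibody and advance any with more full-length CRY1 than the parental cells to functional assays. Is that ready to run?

Hello,

People often worry that a tag will disturb a repressor, but your construct has none.

I did pause at requiring an increase, since a compulsory sign of success can exclude real successes that lack it. In ordinary cells, a working CRY1 clone can fall below the parental total, probably because feedback reduces native CRY1 and its stabilizing partners.

That requires a native pool to lose, and your deletion removes it. Your baseline is zero. However much feedback limits the new protein, any detectable amount is an increase, so your rule simply asks whether CRY1 is present.

Go ahead as written. Load equal amounts, run the parental lysate alongside, and send the clones with a band of the right size on to your functional assays.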